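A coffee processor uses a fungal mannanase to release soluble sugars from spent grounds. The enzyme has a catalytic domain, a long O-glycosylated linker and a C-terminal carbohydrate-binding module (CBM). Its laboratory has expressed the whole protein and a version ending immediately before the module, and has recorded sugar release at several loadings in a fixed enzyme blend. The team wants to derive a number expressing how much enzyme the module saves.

Begin with what produces each curve. Sugar release reflects everything the protein does on the solids, including anything its linker does. Let D be the molar dose giving a chosen yield at a fixed time. Write F for the full enzyme, L for the domain with linker, and C for the catalytic domain alone.

The existing curves give D(L)/D(F). Multiplying and dividing by D(C) gives:

D(L)/D(F) = [D(C)/D(F)] × [D(L)/D(C)]

The first factor is the net benefit of the module with its linker. The second is the effect of the leftover linker. Simple deletion silently assumes that the second equals one. Yet a glycosylated tail can make a domain worse on biomass, inflating the apparent saving severalfold. Separating the factors requires C, so the procedure follows.

1. Produce F, L and C in one host. Find the final catalytic helix in a model and end C a few residues later, ahead of the Ser/Thr-rich region. A tighter cut may destabilize it.
2. Measure melting temperatures and work well below the lowest, so that unfolding does not enter the ratios. Lengthen C if it is unstable.
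3. Measure molar activity on isolated mannan and on grounds. Good activity on mannan cannot establish that the second factor is one.
4. Titrate each protein by moles into the fixed blend across at least a hundredfold range, with closely spaced low doses.
5. Interpolate D at several yields and estimate its uncertainty, which grows as the curves flatten.
6. Report both factors. If the second is near one, the truncations agree. If it clearly exceeds one, quote the first as the saving.

Neither factor perfectly isolates one component, because a tethered linker may act differently from a free-ended one. Evidence for the penalty is limited and mixed, so test it for this mannanase at the processor's own solids loading.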